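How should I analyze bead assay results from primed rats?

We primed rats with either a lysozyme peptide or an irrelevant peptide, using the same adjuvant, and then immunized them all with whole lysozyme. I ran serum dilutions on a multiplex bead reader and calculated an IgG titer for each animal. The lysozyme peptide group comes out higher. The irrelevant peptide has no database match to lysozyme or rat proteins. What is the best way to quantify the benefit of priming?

Best answer: Most people would start with a t test and quote the ratio between the groups as the benefit. That ratio would look just the same if your irrelevant peptide had reduced the response. Such a peptide can cut later titers to about a third, despite having no homology and provoking nothing detectable after priming alone. This happens in the animal, so reading the sera on beads offers no protection. For now, say only that the groups differ, and repeat with rats primed with adjuvant alone.

1. Run test peptide, irrelevant peptide and adjuvant-only groups together, with identical lysozyme immunizations. Add a buffer group to see what the adjuvant does, and a second irrelevant peptide if you can.

2. For 80% power, allow about 16s²/d² rats per group, where s is the standard deviation of log10 titers and d is the log difference sought. Increase this for multiple comparisons.

3. Fit an ANOVA to the log10 titers. Calling the test, irrelevant and adjuvant-only means T, C and A, obtain Tukey intervals for T − C, T − A and A − C. The first is the sum of the other two. Convert each to a fold change with 10^difference.

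4. Claim a benefit only if T exceeds both A and C. If T is close to A while C is lower, report suppression by the control. Broad intervals settle nothing.

5. At the final bleed, test for antibodies to the irrelevant peptide, which may appear late. Also compare lysozyme-specific cytokines between that group and the adjuvant-only rats.

6. Include beads carrying individual lysozyme peptides, since priming can shift specificity without altering the total titer. Leave mechanisms until you know which group moved.

The evidence for suppression is narrow and comes from mice, so don't divide your ratio by three. The adjuvant-only rats will show whether it happens in your system.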